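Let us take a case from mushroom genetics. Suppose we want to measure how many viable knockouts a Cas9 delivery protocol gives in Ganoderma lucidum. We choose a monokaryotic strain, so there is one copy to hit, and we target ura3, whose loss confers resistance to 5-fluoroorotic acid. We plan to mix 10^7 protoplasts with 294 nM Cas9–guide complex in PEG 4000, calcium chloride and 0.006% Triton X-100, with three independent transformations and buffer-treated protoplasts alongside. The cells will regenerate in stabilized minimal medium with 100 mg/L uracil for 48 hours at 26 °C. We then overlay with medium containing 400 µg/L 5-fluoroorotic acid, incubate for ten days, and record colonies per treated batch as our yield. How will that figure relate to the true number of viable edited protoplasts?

Your count depends on the overlay stopping unedited cells, so compare the amounts. At 400 µg/L, 5-fluoroorotic acid is about 2.3 µM, before dilution into the underlying medium. Fungal selection normally takes hundreds of milligrams to a gram per litre, roughly a thousand times more. Your uracil is about 0.9 mM, a nearly 400-fold molar excess, and supplies normal nucleotides that compete with the toxic products. The cells also get 48 hours to establish themselves.

If roughly 0.1% to 1% of the protoplasts regenerate, you have 10,000 to 100,000 potential colonies per batch, nearly all unedited. Spontaneous resistance, at roughly one per million viable cells, would contribute less than one colony and is negligible by comparison.

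As written, expect crowded growth or a lawn on both Cas9 and buffer plates. The figure will reflect regeneration and vastly exceed the number of knockouts, and subtracting the control will not rescue it. Check whether 400 mg/L was intended, and confirm that this final concentration suppresses unedited protoplasts with the same uracil and delayed overlay. Then sequence ura3 in the survivors. That count will estimate recoverable knockouts, probably somewhat below the number of viable edited protoplasts, since some will fail to regenerate.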